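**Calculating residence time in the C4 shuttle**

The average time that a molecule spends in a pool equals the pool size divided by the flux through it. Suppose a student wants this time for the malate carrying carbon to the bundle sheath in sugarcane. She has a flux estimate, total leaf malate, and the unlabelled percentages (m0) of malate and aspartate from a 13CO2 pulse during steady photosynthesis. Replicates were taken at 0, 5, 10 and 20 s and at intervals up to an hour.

Most people would size the pool from malate's final labelled fraction. That can include slowly labelled, non-photosynthetic malate, so it sets an upper bound, and a pool overstated twofold doubles the residence time.

Instead, regress malate m0 on aspartate m0 across individual 0–20 s samples. Aspartate is nearly all active, so if both active pools label similarly fast, the intercept, a, is the percentage of malate outside the shuttle. Divide total malate × (100 − a)/100 by the flux. Support for this correction is mixed and it may be small, so calculate the time both ways.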